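To detect secretion from worm neurons, researchers watch a tagged peptide accumulate in scavenger cells. A flat signal doesn't rule out release from a few stimulated neurons, probably because continual secretion elsewhere, together with breakdown of the peptide, obscures their contribution.

Kidney lipid totals can also mislead. In mice treated for Fabry storage disease, some forms of the accumulated lipid fall while others persist, so the sum understates differences between therapies. In neither case does a quiet total establish that every part is quiet.

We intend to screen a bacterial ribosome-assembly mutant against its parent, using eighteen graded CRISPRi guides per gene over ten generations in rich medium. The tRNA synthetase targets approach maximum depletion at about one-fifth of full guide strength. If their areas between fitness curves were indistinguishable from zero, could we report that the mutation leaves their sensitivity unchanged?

Such an area would be another quiet total. About four-fifths of each curve has little room to fall further, and weighs on the average as persistent lipid does. The weakest guides, like the few stimulated neurons, could change substantially unnoticed. "Unchanged" might then describe a sensitive gene that had become more so. Examine the weak end before concluding anything.

1. Fit curves that permit depletion at zero predicted strength.
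2. For every gene, subtract parent from mutant fitness at that point, and obtain a 95% interval.
3. Where it excludes zero, verify agreement among several adequately counted weak guides.
4. Report these candidates together with all area hits, even if their own areas are negligible.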